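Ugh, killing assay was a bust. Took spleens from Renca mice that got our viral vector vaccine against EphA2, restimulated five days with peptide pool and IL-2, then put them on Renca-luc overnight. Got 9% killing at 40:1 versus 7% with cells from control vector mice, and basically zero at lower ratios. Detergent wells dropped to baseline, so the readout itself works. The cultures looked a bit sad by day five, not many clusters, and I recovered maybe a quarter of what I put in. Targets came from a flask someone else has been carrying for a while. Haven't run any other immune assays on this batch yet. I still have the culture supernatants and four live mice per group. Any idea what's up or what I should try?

My best bet is that you had very few EphA2-specific effectors in the wells. That 9% versus 7% is effectively no difference, and few clusters with poor recovery suggest little expansion. Either priming was weak or slow, which is plausible for a self antigen, or the restimulation failed. I'd separate those before repeating the killing assay.

Start with an IFNγ ELISA on the supernatants. If they're from the restimulation, more in vaccine than control cultures suggests priming worked, though a negative won't settle it. Then run an ex vivo ELISPOT or intracellular stain with the pool, DMSO and a positive control, initially 7 to 14 days after a dose. Blood keeps your mice available, and staining tells you whether responders are CD8. If they have growing tumors, do it this week and freeze spare splenocytes at harvest.

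If there's a response, fix the culture. Spleens from tumor-bearing mice can carry suppressive myeloid cells, so isolate CD8 cells and stimulate them with peptide-pulsed, irradiated naive splenocytes. Use about 1 µg/mL per peptide, 2 million total cells/mL and 50 µM 2-mercaptoethanol, whose omission alone can sink mouse cultures. Keep DMSO below about 0.2% and add 10 to 20 U/mL IL-2 from day two.

The targets are the third suspect, though they can't explain the sad cultures. Thaw an early vial, test for mycoplasma, and stain for EphA2 and MHC class I, with and without overnight IFNγ. Next time, remove dead effectors before counting and include peptide-pulsed targets. Killing of only pulsed cells means the T cells work but Renca presents too little of the epitope, so try IFNγ pretreatment.

If there's no ex vivo response, check for one against the vector. Its absence points to dosing or the stock, while its presence points to insert expression, tolerance, pool coverage or sampling too early. With VSV, CD8 responses to a tumor self antigen can keep building for weeks after the antiviral peak. That may not hold for your vector, so check by bleeding both groups again about 30 days after the last dose, if tumor burden allows. If that's negative or they can't wait, I'd confirm expression and test a heterologous prime and boost in tumor-free mice.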